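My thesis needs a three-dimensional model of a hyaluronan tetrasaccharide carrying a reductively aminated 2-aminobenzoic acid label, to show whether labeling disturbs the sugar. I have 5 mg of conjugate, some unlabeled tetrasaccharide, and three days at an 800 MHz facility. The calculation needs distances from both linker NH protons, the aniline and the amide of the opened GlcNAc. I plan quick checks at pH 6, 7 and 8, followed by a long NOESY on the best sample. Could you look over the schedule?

The most valuable change is to extend those checks to about pH 10. Expect the best conditions near 9.4, which your series would never reach.

Stopping at 8 seems sensible because generic rates predict losing the amide above 9. This amide is more tolerant than that, and the aniline NH benefits from extra base, probably because protonation drives its exchange. The balance lies at pH = [pKw + log10(kA/kB)]/2, with kA describing acid catalysis at the aniline and kB base catalysis at the amide. An order of magnitude of doubt in each leaves up to a unit of doubt either way.

Before traveling, make up the conjugate in 95% H2O and 5% D2O. Prepare the unlabeled sugar at pH 6 and leave it there, as alkali can epimerize or degrade it.

On day one, run 1D spectra at pH 6, 7, 8 and 8.5, then every 0.3 unit to 10, all at the NOESY temperature. Evidence for 9.4 is limited to one compound, and your buffer and temperature may move it. Note the height and width of each linker NH, without relying on the other amide. An exchange rate k contributes about k/π hertz of width. Select the pH that most favors the weaker peak, and try cooling if it is borderline.

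On day two, collect the NOESY and three-bond couplings at that pH, along with proton and carbon assignments.

On day three, repeat the assignments at pH 6. Essentially identical shifts justify extending the model across the range, whereas clear differences may confine it to alkaline solution. Record the unlabeled sugar's shifts too. Finish with a temperature series on the conjugate at your chosen pH, where an aniline coefficient of small magnitude would suggest a hydrogen bond to the adjacent carboxylate.

In the calculation, use known conformations for residues whose shifts labeling leaves unchanged. Fit the opened residue to its own restraints as an ensemble, expecting to need a handful of conformers.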